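Anyone testing HIV antibodies would expect the important ones to reach 50% inhibition. Apparently an antibody can share the target behind its donor's broadly active plasma and still flatten out below that on many strains. The cutoff hides this activity and sends people looking for other targets. My takeaway is that a rule blind to one class also distorts the explanation built from what passes.

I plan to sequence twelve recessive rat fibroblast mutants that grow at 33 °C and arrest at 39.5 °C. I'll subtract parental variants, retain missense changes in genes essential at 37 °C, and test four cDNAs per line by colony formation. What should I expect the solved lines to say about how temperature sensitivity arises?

My retention rule is the 50% line, and any unsolved mutants will be my "resistant" strains. I should expect the solved ones to point to heat-labile essential proteins, since I will have tested nothing else. I could easily mistake that for the only mechanism.

But a mammalian cell can also be temperature-sensitive because it has entirely lost a gene required only in the heat. This is known from one mouse gene, so I can't predict whether any of my twelve will qualify.

To find out, I'll keep nonsense, frameshift and splice variants, and let dispensability at 37 °C cost a gene nothing. I'll stain DNA, tubulin and actin after a day at each temperature, then shortlist both classes by the process that fails. For rescuing genes, I'll attempt parental knockouts at 33 °C and look for heat sensitivity that re-expression reverses.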